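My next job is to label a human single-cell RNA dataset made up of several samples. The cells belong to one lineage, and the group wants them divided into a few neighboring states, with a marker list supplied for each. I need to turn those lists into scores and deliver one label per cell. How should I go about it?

Above all, I must match controls to each marker's own average expression before letting the signatures compete. Default Seurat and SCANPY scores aren't dependably on a common scale, and the highest can be the same one in every state, as happens with the memory signature in human B cells.

Adjusted Neighborhood Scoring (ANS) does that matching. With all samples combined, I rank genes by mean expression, leave out markers in the top 50 and choose 100 closely matched controls for each remaining marker. Per cell, I subtract each control mean from its marker, average by list and take the maximum.

Can I count on this working? Not always. ANS is usually more accurate, but SCANPY does slightly better in lung adenocarcinoma, and unspecific markers will hold back either one. If the lists come from unrelated studies, the advantage is unproven. I can check whether independently identified groups each score highest on their own signature.

I'll use ANS on everything together and run that check before handing over the labels.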